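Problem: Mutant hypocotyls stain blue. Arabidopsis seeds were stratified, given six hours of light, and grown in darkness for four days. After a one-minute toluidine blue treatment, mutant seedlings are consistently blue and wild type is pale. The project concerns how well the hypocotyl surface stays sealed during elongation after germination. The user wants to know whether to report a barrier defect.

Report increased seedling permeability to toluidine blue, and keep using this assay. Seedling staining can mislead when it is used to judge the cuticle built inside the seed, because a barrier that worked there may fail later. That question requires dissected, fully expanded, immature embryos. Your project concerns elongation after germination, so you have already sampled the relevant stage. Record the fraction of seedlings stained and the extent of colour alongside wild type, and state the conclusion for four-day-old dark-grown hypocotyls.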